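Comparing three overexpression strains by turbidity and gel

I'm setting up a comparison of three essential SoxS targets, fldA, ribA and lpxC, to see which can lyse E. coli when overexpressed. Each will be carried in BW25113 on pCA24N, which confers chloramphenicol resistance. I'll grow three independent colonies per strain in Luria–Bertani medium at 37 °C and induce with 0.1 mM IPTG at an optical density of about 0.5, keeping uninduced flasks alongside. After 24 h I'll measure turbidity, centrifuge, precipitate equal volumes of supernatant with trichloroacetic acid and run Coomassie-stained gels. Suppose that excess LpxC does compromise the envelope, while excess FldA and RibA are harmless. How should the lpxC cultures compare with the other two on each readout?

The induced lpxC cultures should be less turbid at 24 h, and their supernatants should give many strong protein bands, resembling a whole-cell lysate. The fldA and ribA cultures should grow dense and release little protein, much like their uninduced partners.

LpxC catalyses the committed step of lipid A synthesis, drawing on a precursor pool shared with phospholipid synthesis. An excess unbalances envelope assembly, so damaged cells stop growing, leak and lyse. Because you precipitate equal volumes, stronger bands from a thinner culture indicate greater release per cell. Uninduced lpxC flasks should look much healthier, although promoter leakiness may have a slight effect.

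You may see a prominent band at roughly 25–28 kDa, probably the vector's chloramphenicol acetyltransferase. Could that abundant protein be causing the lysis? All three strains carry the same backbone and receive the same IPTG, so a toxic vector product would affect fldA and ribA cultures too. It would simply escape with everything else when cells break, and lysis confined to the lpxC strain points to LpxC.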